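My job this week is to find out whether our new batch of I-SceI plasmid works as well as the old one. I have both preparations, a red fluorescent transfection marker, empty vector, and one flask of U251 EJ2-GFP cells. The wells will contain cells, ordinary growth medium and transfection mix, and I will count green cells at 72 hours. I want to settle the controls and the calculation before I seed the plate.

I am treating green cells as evidence of cutting followed by repair, so I should ask whether anything else could make one group greener. With this line, that can happen: birabresib produces robust fluorescence without I-SceI. In a drug experiment I would therefore want each drug on cells without nuclease, because added background could cover up a fall in repair and a vehicle well would never show it.

But there is no drug anywhere on this plate. Both batches go into the same cell stock in the same medium, so they share one baseline. The ordinary no-nuclease control measures it, and I need nothing more elaborate. Pre-cut reporter plasmids would actually defeat the purpose, since they bypass the cutting that I want to test.

So I will do the following.

1. I will measure the concentration of both preparations the same way, so that I deliver equal amounts of DNA.
2. I will seed replicate wells from a single suspension for the old batch, the new batch and empty vector.
3. I will transfect them in one session, keeping the amounts of marker, total DNA and reagent constant.
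4. At 72 hours, I will harvest everything together and gate on live single cells. The empty-vector wells will set the GFP boundary and give me the baseline.
5. I will record the GFP-positive percentage among red cells to allow for differences in delivery. I will also note the red percentage, since a preparation that transfects badly is worth knowing about.
6. I will confirm that both batches rise clearly above baseline, and then divide the new batch's mean by the old one's, keeping an eye on the spread between replicates.

If the two agree within our normal well-to-well variation, the new batch goes into routine use. Three conditions are enough, and I will seed them today.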